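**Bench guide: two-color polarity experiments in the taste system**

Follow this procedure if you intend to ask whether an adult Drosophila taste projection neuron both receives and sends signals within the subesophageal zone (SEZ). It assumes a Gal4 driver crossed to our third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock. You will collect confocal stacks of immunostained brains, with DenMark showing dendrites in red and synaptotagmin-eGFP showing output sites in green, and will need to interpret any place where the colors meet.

Overlap alone does not establish dendritic output. Adult brains from this stock stain green in the SEZ with a variety of taste projection neuron drivers, whether those neurons bring dendrites or terminals to it. We suspect stray expression of the reporter, but have no proof of that cause.

1. **Cross the stock to flies without Gal4 when you set up the experiment.** This is the cheapest way to learn what the reporter does alone. Do it for sparse drivers too, because they also show the staining. Repeating the experimental cross cannot reveal its source.

2. **Process several control brains beside the experimental ones.** Match reporter copy number, staining and microscope settings so that brightness is comparable. A sample without primary antibody cannot replace these brains, since it does not test for unwanted GFP.

3. **Compare the same SEZ location in both groups.** If controls show the pattern, record it as background and pursue only signal clearly above their range, or try another reporter. Avoid rejecting the whole region, where real terminals can also lie. If controls are blank, continue anyway, because other driver-labeled neurons or marker spilling into dendrites could still account for the signal.

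4. **Try a membrane label in a third color, preferably in single-cell clones.** Check that the remaining spots follow your neuron's branches in single optical sections. Flattened stacks can superimpose objects from different depths.

5. **Examine an independent release-site marker, such as tagged Bruchpilot-short.** Look for it on the same branches, since vesicle protein inside a dendrite need not mean release. Give this reporter its own driverless control.

6. **Write only what the checks support.** Strong green on a traced axon in the higher brain can be reported as output immediately, because it does not depend on SEZ staining. While checks are pending, give the main input and output regions and mention the green near the dendrites. Claim evidence of local output only after steps 4 and 5 both pass.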